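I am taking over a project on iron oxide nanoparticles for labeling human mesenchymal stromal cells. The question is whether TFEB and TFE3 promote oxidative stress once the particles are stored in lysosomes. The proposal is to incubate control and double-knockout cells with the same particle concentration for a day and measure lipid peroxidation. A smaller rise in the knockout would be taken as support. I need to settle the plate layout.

A peroxidation signal comes from two things together: how much iron the cells have accumulated, and how strongly they react to it. Deleting lysosomal regulators might change either. Mouse fibroblasts without TFEB and TFE3 can hold less dextran and show no cholesterol gain from oxidized lipid liposomes. Whether they admit less or dispose of it sooner, equal dosing leaves them with a different burden. The picture varies from lab to lab, and my cells and cargo are different, so I'll measure this directly.

I need sister wells, washed free of surface particles, for iron per milligram of protein at 24 hours. Subtracting each line's vehicle value gives its load. I'll include dextran for context and decide from the iron.

If the knockout falls short, I'll vary concentration and exposure time, with matching vehicles, in the hope of finding several loads common to both lines. Only those would support a claim about events after uptake. The first plate will therefore include iron assay wells and two extra, higher concentrations for the knockout.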